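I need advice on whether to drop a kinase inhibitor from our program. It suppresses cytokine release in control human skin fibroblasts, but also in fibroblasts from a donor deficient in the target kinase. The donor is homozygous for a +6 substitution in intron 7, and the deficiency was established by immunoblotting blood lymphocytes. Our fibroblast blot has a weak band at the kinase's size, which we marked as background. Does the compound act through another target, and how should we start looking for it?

The +6 position stands out, especially as absence was shown only in lymphocytes. That change spares the two nearly invariant bases of the splice site and all coding exons, so the fibroblasts may still make kinase. Your weak band could be the very target that the compound is inhibiting.

Hold off on searching for another target. Obtain or make a validated deletion in fibroblasts, and blot it beside control and patient fibroblasts on one membrane, both resting and stimulated as in your cytokine assay. Use an antibody to total kinase whose epitope would survive skipping of exon 7. If the weak band disappears in the deletion, it indicates residual protein. Divide its loading-normalized intensity by the control's to estimate how much remains. If it persists in the deletion, suspect cross-reactivity.

A band cannot prove that the kinase works, so repeat the inhibitor dose response in the deletion cells, provided they still release measurable cytokine. Suppression there supports another target, while loss of the drug's effect supports the intended one. Base the program decision on that experiment.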